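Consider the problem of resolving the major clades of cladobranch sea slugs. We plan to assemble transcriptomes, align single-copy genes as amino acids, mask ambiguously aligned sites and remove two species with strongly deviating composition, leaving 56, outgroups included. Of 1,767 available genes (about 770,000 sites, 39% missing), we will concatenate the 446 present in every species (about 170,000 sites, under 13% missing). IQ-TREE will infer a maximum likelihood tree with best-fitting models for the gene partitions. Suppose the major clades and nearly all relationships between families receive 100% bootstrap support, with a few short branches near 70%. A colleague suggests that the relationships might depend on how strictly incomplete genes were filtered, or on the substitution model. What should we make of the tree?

Bootstrap support measures consistency within a matrix under a given model, so a systematic error can receive 100%. The question is whether either suggested influence is likely to be strong enough here to move well-supported branches.

Strict filtering discards three quarters of the genes and favours conserved, highly expressed ones. To change the major clades, however, the retained genes would need to carry too little signal or a shared misleading one. About 170,000 sites from 446 genes provide ample information for 56 species, and complete gene sampling limits artefacts from uneven coverage. Adding the patchier genes would most likely reproduce the backbone while shifting support on short branches.

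Model choice matters most when saturation, long branches or compositional differences overwhelm the historical signal. Partitioned models do overlook site-specific amino acid preferences, but these are divergences within one group of gastropods, analysed with conserved proteins after masking doubtful sites and removing the compositional outliers. Nothing described suggests a bias large enough to rearrange the main lineages. Short internodes are more vulnerable, since little signal accumulates along them and gene trees often disagree.

The tree should therefore be accepted as a well-supported estimate of the major clades and most relationships between families, and these will probably survive changes in filtering and model. The branches near 70% should be reported as unresolved. Running the full matrix and a site-heterogeneous model such as LG+C60 would answer the colleague directly, with any changes expected mainly at those few branches.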